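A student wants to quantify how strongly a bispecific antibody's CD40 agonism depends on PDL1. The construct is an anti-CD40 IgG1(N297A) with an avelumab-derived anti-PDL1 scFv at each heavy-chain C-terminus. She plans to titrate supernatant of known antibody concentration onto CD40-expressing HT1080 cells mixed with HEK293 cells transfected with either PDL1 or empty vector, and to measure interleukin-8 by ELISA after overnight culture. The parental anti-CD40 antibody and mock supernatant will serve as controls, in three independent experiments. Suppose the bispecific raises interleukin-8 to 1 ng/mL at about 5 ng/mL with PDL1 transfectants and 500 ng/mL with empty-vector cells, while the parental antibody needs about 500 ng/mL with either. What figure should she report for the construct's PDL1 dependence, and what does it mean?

She should report roughly 100-fold PDL1 dependence (500 divided by 5 ng/mL), with the spread across her three experiments. The construct needs about a hundredth of the concentration to induce 1 ng/mL interleukin-8 when neighbouring cells display PDL1. This is a ratio of equally effective concentrations, rather than of EC50s or maximal responses.

Reformatting avelumab as an scFv could alter its affinity, but the same molecule is used on both sides of the ratio, so the figure describes the construct as built. The parental antibody's unchanged potency shows that the transfectants do not simply sensitise the responders. The result fits PDL1 anchoring the bispecific and clustering CD40, with weak, parental-level agonism remaining without it.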